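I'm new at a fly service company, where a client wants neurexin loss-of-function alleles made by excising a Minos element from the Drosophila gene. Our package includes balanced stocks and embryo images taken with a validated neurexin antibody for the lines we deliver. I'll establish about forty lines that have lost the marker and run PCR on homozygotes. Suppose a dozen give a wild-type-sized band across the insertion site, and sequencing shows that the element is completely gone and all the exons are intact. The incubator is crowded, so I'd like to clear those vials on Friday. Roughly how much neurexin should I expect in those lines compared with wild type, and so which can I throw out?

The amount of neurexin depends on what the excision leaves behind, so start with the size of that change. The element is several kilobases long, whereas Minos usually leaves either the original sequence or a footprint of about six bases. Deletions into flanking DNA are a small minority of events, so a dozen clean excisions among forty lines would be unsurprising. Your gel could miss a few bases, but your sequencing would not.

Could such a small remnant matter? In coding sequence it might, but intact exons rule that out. The assumption so far is that the only new change in the gene lies where the element sat. If so, a few extra intronic bases would rarely matter. But have you tested that assumption? Reading the junction and exons leaves the other intronic and regulatory DNA unchecked.

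Nothing in the usual account of Minos excision warns of trouble there. It took an experiment to show that an apparently clean excision can have no detectable protein, with its exons intact and perhaps just a slight alteration kilobases away. How this arises is uncertain, and the evidence is too sparse to say whether your dozen will include one. More sequencing might not settle it, because the alteration can look harmless. Applying the antibody you already have to embryos from each line would show it directly.

Most will probably have about normal neurexin, but you risk losing a useful allele by clearing them unseen. Hold all twelve until you have stained their homozygous embryos with a wild-type control. Then throw out the normal lines and keep any with reduced or missing signal, checking that these fail to complement an established null.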